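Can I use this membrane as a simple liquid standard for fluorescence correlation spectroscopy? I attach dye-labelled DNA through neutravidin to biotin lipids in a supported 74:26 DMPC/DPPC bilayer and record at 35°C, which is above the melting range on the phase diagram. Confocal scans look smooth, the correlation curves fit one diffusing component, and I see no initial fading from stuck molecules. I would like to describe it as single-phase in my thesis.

You have shown that the DNA moves, but that leaves the phase open. Your diagram omits neutravidin, whose binding seems capable of generating gel nanodomains a few degrees above melting. Your focal spot can average over them, so anchors skirting the domains may still give one slightly slower component. Adding a bleach test would not settle it, since connected fluid recovers completely.

Book an atomic force microscope with a heated liquid cell. At 35°C, scan about 3 µm of uncoated bilayer, add your normal amount of neutravidin, and repeat after an hour. That comparison matters most.

Next, measure correlation times for several ratios through to pure DMPC, keeping the optics, substrate, anchor content, coverage and temperature unchanged. Then D/D(reference) = τ(reference)/τ, where τ is the diffusion time. Even a repeatable deficit of 10–20% deserves attention. Pick your standard from well within the range where D has stopped rising.

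The gel interpretation is indirect and its mechanism unknown. To distinguish domains from protein aggregates, check that coated DMPC lacks them and that heating removes them reversibly.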